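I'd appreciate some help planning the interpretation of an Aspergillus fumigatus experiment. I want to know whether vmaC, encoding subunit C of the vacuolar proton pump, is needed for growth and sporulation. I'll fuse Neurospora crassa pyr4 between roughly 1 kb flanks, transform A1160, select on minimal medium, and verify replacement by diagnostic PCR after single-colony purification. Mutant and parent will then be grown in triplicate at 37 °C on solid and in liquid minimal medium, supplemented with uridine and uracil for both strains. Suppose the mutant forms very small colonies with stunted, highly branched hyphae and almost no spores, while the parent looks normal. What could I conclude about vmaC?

A germinating spore lacking subunit C cannot assemble a working vacuolar proton pump. As it grows, it struggles to acidify compartments, store ions, recycle nutrients and direct material to the hyphal tip. Slow extension, excess branching and poor sporulation fit that condition well. The deletion persists through purification and transfer, and uridine and uracil supply both strains, so pyrimidine starvation should not explain the difference.

Transformation could also have introduced an unrelated mutation or disturbed a neighbouring gene. However, A1160 is deficient in non-homologous end joining, which makes ectopic integration uncommon, and diagnostic PCR checks the intended replacement. An accidental lesion would have to produce a severe defect closely resembling pump failure, which is much less likely than the deletion doing so. Complementation or a second independent transformant would provide formal confirmation.

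The other consideration is whether a slowly growing colony ever becomes ready to sporulate. Few spores could partly reflect less mycelium or delayed development. Counting conidia per colony area and examining conidiophores after longer incubation would help distinguish these, although either way normal sporulation depends on the gene.

The supported conclusion is that vmaC is required for normal growth, hyphal morphogenesis and conidiation on minimal medium at 37 °C. Recovery of a pure deletion strain also shows that it is not essential for viability under these conditions. The sporulation defect may be secondary to impaired vacuolar function and growth, so it does not establish a direct regulatory role in spore development.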